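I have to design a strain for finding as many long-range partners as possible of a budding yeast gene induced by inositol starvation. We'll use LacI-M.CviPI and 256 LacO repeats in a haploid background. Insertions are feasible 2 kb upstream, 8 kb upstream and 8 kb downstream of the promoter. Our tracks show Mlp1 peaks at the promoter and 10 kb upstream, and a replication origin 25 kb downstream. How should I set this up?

These choices put my observation post at different distances from points where the fibre is tied down. A segment near a tie probably explores little space, whereas one farther along can wander, and with a stable mark every extra encounter adds to the total.

The ties are the two pore attachments marked by Mlp1, and I have to measure to both. The 2 kb site is close to the promoter's peak. The site 8 kb upstream looks better, but it's only 2 kb from the other peak. Either would probably give me a thin list and hide most of the partners I'm after. Only the downstream site is 8 kb from its nearest attachment.

The scale of this is something I have to take from experience with the assay: inside about 3 kb, distant contacts are several-fold to over tenfold scarcer than at 6–9 kb. Local contacts don't fall, so I couldn't choose among the strains by nearby methylation.

I'll insert 8 kb downstream and induce the enzyme weakly for about two hours, titrating against a strain with enzyme but no array. After sequencing the immunoprecipitated methylated DNA, I'll count reads per nucleosome-depleted region and score gains beyond 30 kb or on other chromosomes. The 8 kb spacing goes in the report beside the total. If that integration fails, I'll look for another site 7–9 kb clear of its nearest peak before settling for either upstream position.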